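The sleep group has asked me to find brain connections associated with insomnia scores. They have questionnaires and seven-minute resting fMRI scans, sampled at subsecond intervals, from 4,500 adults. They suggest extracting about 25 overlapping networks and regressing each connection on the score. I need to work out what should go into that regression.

These edges come from network time courses, and each coarse network blends several distinct signals, probably creating false connections. I will therefore fit stochastic PROFUMO at 100 and 150 modes as well as 25. Broad networks should persist while their subcomponents gain overlapping modes, making connectivity sparser and far more comparable across this large cohort, even with brief scans.

Before testing insomnia, I must count the non-empty, artefact-free modes in group and individual results. Classic PROFUMO sometimes spares only about 40, and moving to the stochastic version may not fix that by itself.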